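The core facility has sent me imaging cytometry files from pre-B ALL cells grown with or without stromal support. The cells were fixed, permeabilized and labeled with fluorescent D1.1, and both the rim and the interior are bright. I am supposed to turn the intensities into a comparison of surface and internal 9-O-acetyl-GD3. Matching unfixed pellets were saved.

The camera locates bound antibody but cannot tell me what carries its glycan epitope. D1.1 detects many proteins in pre-B ALL extracts, with one band close to 100 kDa ascribed to sialylated nucleolin and another close to 75 kDa. Both image compartments could thus include glycoprotein signal, and I have no correction factor. I will label the axes "D1.1 intensity" and compare total ganglioside by thin-layer immuno-overlay of lipid extracts kept away from alkali. Even that will not give its location.

The remaining pellet material can reveal the protein carriers, as their 9-O-acetyl sialic acid can survive denaturing electrophoresis and blotting. After lysis at pH 7.4 in 1% Triton X-100, I will stain side-by-side strips with D1.1, anti-nucleolin and the esterase-inactive hemagglutinin-esterase Fc probe for that sugar.

I will then pass lysate over Cancer antennarius lectin in 50 mM calcium chloride and recover bound proteins in 200 mM citrate. Input, flow-through and eluate all belong on the gel. Plenty of nucleolin and other reactive protein should escape capture, so I will not count every band as O-acetylated.

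Digesting the eluate with sialidase should erase the upper band and move nucleolin to approximately 75 kDa. A lingering D1.1 doublet would be ambiguous. Binding might not need sialic acid, or some residues might resist the Clostridium perfringens enzyme, which favors α2,3 linkages and may be impeded by O-acetylation.

The nucleolin assignment for D1.1 is circumstantial and rests chiefly on one line. I will check it by probing a nucleolin immunoprecipitate with D1.1, and submit other bands for mass spectrometry.

Finally, matched strips will receive buffer, inactive 9-O-acetylesterase or active enzyme. Probe binding that disappears only in the last condition demonstrates O-acetylation. Repeating this with D1.1 will tell me whether the antibody requires it too.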